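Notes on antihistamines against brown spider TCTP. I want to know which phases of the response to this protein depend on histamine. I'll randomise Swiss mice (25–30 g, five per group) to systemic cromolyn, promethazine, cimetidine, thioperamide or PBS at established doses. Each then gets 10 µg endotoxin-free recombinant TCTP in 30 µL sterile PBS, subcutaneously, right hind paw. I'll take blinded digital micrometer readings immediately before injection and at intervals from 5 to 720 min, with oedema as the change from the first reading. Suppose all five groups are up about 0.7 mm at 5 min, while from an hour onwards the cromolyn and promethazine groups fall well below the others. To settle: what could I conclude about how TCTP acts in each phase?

Your readout comes from an assay developed in rats, and it relies on the injected volume being small relative to the paw or absorbed before measurement. A mouse paw is only roughly 150 µL, so 30 µL adds about a fifth. Spread over roughly 40 to 50 mm², that fluid adds 0.6 to 0.75 mm, enough to explain your entire five-minute signal. Your pre-injection baseline doesn't subtract it, and your PBS group also receives TCTP. The fluid should contribute much less after an hour and, being equal across groups, is unlikely to explain their separation.

Drug specificity is a smaller limitation. Promethazine has actions beyond H1 blockade, and mouse mast cells also release serotonin, although its agreement with cromolyn supports mast cell involvement.

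You therefore couldn't infer an early histamine-independent action of TCTP. The shared 0.7 mm is most likely the injection itself, which could also obscure a small real response. The later oedema is consistent with mast cell mediators acting partly through H1 receptors, with no evident H2 or H3/H4 contribution at these doses. Inject 30 µL PBS into the opposite paw and subtract its swelling at each time to establish when the TCTP response begins and how much the drugs remove.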